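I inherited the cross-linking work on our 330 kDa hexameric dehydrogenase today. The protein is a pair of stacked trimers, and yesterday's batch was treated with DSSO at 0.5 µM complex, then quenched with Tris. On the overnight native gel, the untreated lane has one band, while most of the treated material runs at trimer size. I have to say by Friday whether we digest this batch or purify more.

My first impulse is to start over, but what have I actually learned? I know only that modified hexamers do not emerge intact from a night of electrophoresis. DSSO might weaken the stacking contact enough for it to fail in the gel while holding in the tube. Evidence for that behavior is narrow, so I need to test our protein.

I will run treated and untreated samples at matching concentrations through one size-exclusion column in physiological buffer, using a resin that separates 165, 330 and 660 kDa. The untreated peak is my marker, since shape shifts elution. If the treated peak matches, I collect and digest it, even if it splits on another gel. If extra peaks appear, I keep the cleanly resolved hexamer fractions, and I purify afresh only if those are insufficient.

I should also inspect the stacking surface. If it is small or lacks lysines, few trimer-to-trimer links would be expected from a perfectly good reaction, and adding DSSO would not supply the missing residues.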